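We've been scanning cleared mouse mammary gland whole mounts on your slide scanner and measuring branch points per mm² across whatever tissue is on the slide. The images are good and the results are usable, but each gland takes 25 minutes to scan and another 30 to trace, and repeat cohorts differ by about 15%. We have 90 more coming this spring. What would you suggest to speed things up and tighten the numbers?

I'd analyze a smaller, anatomically defined region, since branching varies along the gland and measuring all the tissue makes the result depend on dissection.

1. Use the same gland, usually the fourth, with a fixed region positioned relative to the lymph node.
2. Scan just that region at 2x to 4x with few focal planes, keeping a quick overview for ductal extension.
3. Skeletonize in Fiji and run Sholl or branch analysis in batch, checking overlays for crossing ducts counted as branches.
4. Match age and estrous stage, and spread glands consistently.

Before spring, try this on 10 to 15 existing scans from both cohorts, downsampled, and compare with manual counts in the same region. If the cohort gap remains, 15% may well be biological, so include controls in every cohort.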